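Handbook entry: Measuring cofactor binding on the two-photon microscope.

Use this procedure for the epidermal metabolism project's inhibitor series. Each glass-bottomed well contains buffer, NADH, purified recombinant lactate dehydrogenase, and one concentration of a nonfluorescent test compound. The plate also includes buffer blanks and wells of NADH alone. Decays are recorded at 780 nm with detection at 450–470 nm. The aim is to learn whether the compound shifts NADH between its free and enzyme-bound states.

1. Check what the sample contains, because that determines how to assign the components. In keratin-rich material, keratin's roughly 1.5 ns emission can be mistaken for bound NADH, increasingly so from about 780 nm. Such material needs 720–750 nm excitation, a wavelength sweep, and keratin controls. These defined solutions contain no keratin, so keep the existing settings and use the standard analysis.

2. Record the instrument response and inspect the blanks, since timing blur and background distort fitted amplitudes.

3. Measure NADH alone to establish the free reference. Expect a mean lifetime near 0.4 ns.

4. Fit the enzyme wells to a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the response, and inspect the residuals. Assign the short component to free NADH and the long one to bound NADH, because binding slows the decay.

5. Plot a₂/(a₁ + a₂) against compound concentration, using replicate wells at one temperature, since temperature affects both binding and lifetime. Read a falling value as a smaller share of NADH bound to the enzyme.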